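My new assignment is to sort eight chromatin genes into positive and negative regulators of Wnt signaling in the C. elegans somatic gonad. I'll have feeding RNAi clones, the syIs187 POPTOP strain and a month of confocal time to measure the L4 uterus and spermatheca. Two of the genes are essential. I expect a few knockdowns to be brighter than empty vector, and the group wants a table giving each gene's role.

A quick table listing every bright knockdown as an inhibitor could put activators in the wrong column. Here POPTOP can climb severalfold while nuclear POP-1 rises, and warmed mutants of the activator LIT-1 run two to three times brighter than wild type. My assignments must rest on POP-1 localization and cell fate too.

Findings vary among labs, so I'll start by seeing which way our reporter moves. Wild type and lit-1(ne1991) will share 48 hours at 15°C and 24 hours at 23°C, with duplicates left unshifted, and I'll image equivalent stages. Brightening specific to the mutant means intensity alone can't sort my genes. Dimming would make the standard reading plausible, and a flat result would send me to confirm inactivation and use a different readout.

For each clone, I'll subtract background and divide by the matched empty-vector value. Depleting the coactivator SYS-1 should leave roughly a tenth of the signal, which gives me a reference.

I'll retest bright hits with POP-1 or SYS-1 reduced, putting both RNAi targets in one vector. Losing the increase shows that it needs that protein, but doesn't show that endogenous targets follow it.

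Then I'll image GFP::POP-1 and LIT-1::GFP in the gonad itself, since a whole-worm Western could miss a local change. Brighter POP-1 nuclei might mean either less export or more expression.

For fate, I'll count seam cells against the normal 16 per side, remembering that this is indirect evidence from another tissue. I'll treat mothers, weakening the RNAi for the two essential genes, because that can expose losses missed by feeding from hatching. Both depletion and excess of LIT-1 reduce the count, so I'll also divide posterior by anterior nuclear GFP::POP-1 in seam sisters. About 0.75 is normal, and near 1 means asymmetry is lost.

All eight genes will get an entry for reporter change. Only those with concordant localization and fate will get a candidate role.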